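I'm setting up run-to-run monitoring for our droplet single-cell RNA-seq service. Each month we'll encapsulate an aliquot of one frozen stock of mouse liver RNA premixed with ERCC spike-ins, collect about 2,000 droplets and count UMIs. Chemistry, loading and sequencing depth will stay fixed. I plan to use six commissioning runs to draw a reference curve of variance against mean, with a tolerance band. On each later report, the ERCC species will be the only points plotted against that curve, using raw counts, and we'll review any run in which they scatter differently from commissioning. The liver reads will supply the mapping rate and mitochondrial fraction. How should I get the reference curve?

Your droplets will all sample the same solution, so there is no biological variation between them. Each species should show Poisson counting noise, plus extra variation from droplet volume and bead capture efficiency. That leads me to expect a variance equal to the mean plus a constant times the mean squared. Raw counts suit this purpose, because normalization would remove some of the variation you want to monitor.

The main choice is which species should determine that constant. The liver RNA offers thousands of genes and would give a smooth curve. However, ERCC transcripts have short poly(A) tails and differ from liver transcripts in sequence and preparation, so their capture need not vary across droplets in the same way. A curve dominated by liver genes could leave the ERCC points off center in perfectly good runs. Since only ERCC points will appear on later reports, their own commissioning behavior is the appropriate reference.

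Having at most 92 species, some barely detected, is not a serious obstacle. They span a wide abundance range, you have about 2,000 droplets per run, and you are fitting just one parameter. Their imperfect resemblance to cellular RNA also matters little when you compare them with themselves. Changes in depth or loading could shift raw counts, but you are holding both fixed.

Pooling all the droplets would mislead you, because it would fold differences between runs into a variance that you will later calculate within one run. Those differences belong in the tolerance band.

I would calculate each ERCC species' raw mean and variance separately in each commissioning run, fit the quadratic curve to those points alone, and set the band from their log residuals, allowing its width to vary with abundance. Keep the barcode selection rule fixed, since there are no cells to call, and leave out each run in turn to check that the band accepts it. I am confident in this choice of reference, though only moderately sure of a band width based on six runs.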